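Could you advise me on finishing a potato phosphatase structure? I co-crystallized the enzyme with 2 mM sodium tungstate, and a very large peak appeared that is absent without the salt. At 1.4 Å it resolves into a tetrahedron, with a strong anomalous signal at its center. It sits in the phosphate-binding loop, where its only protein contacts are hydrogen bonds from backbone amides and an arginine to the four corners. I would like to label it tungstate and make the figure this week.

Go ahead and model tungstate. An added salt can mislead you when histidines or carboxylates directly bind a weakly held cation such as Mn²⁺, since stray zinc may take much of that site. Such cases need measurements across the zinc edge as well. Your pocket of amides and arginine binds a tetrahedral anion and offers zinc no suitable ligands, so that competition does not arise.

Center tungsten on the anomalous peak, apply tetrahedral restraints, and refine occupancy and B-factors. Check the hydrogen bonds and residual density, then make your figure.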